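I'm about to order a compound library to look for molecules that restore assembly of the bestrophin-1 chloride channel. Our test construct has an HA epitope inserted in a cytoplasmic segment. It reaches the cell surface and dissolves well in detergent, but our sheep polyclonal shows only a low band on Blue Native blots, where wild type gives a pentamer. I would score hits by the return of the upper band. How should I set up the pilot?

First verify that there is a defect to rescue: blot one native extract with both the polyclonal and anti-HA, titrating each, and measure chloride currents by patch clamp. Include wild-type, untransfected and functional tagged controls. Your serum could miss tagged pentamers while showing smaller forms, and anti-HA could too, so apparent hits might merely improve antibody binding.

Order the library if both probes show only smaller species and currents change accordingly. A specific pentamer band with either probe, or retained current, means you should reconsider the construct and readout, although a partial defect remains possible.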